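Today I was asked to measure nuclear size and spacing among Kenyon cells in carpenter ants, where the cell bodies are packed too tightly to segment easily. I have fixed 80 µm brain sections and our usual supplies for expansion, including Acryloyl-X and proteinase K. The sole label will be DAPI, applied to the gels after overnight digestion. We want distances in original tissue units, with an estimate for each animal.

Does this schedule need extra days for antibodies? They matter when a section is immunostained before embedding. Gelation and digestion remove part of that fluorescence, swelling dilutes the remainder, and repeating the primary and secondary after digestion can restore useful signal. Here, though, my only label is a DNA dye that goes on after the protease has finished. There is no earlier stain to lose and no antibody target to revisit. The ordinary procedure is right.

1. I'll set aside one section per brain and stain it with DAPI as my unexpanded reference. I'll also image a few sections with DAPI before embedding, purely for checking distortion.
2. I'll anchor the experimental sections overnight in 0.1 mg/ml Acryloyl-X.
3. I'll soak them in gelling solution and polymerize for 2–2.5 hours at 37 °C.
4. I'll digest overnight at room temperature in 8 U/ml proteinase K so the tissue can swell evenly.
5. I'll wash in PBS, apply DAPI and expand through six 15-minute water changes. If the dye fades during the washes, I can top it up.
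6. I'll collect confocal stacks, making sure nuclei are visible throughout the depth I intend to analyze.
7. For each specimen, I'll measure ten Kenyon cell nuclei in the gel and ten of the same type in its reference section. The expanded mean diameter divided by the unexpanded mean gives E, and I'll divide my distances by that. Assuming fourfold expansion when it was really 3.3 would make lengths about 17% too short. Since E comes from nuclei, absolute nuclear size rests on the reference sections.
8. I'll align before and after images of the same nuclei with a similarity transform, then map the remaining deformation with a B-spline transform.

I can book the confocal for the day the digestion ends.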